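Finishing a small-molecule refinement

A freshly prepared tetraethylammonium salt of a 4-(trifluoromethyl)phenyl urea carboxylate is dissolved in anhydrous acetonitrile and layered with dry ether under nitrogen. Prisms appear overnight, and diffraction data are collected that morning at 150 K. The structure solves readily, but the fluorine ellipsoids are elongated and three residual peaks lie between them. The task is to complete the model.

Split the fluorines over two orientations, with occupancies summing to one. Restrain the C–F distances to be similar, near 1.33 Å, and apply similarity restraints to the F···F distances and displacement parameters. Refine, then confirm that the difference map is flat.

When such basic salts spend weeks in aqueous ethanol, aryl CF₃ can hydrolyse to COOH, so those crystals call for a carboxyl check and a mass spectrum before any splitting. These prisms grew overnight from fresh material in dry solvent. Ordinary rotational disorder is the right reading, and no extra analysis is needed.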